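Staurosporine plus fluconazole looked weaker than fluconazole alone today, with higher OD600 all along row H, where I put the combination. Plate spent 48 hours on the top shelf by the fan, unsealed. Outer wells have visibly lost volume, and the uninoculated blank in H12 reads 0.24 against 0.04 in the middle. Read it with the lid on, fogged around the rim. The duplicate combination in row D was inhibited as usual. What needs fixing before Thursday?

Fix the evaporation and condensation. Row H shows an edge artefact: its wells lost volume, its blank is 0.20 too high, and the same combination worked in row D. There's no reason to change the drugs or doses.

For Thursday:

- Use only the inner 60 wells, and fill the perimeter with 200 µL sterile water or medium.
- Put the lidded plate in a box with damp towels on a middle shelf, away from the fan. A breathable seal helps too.
- Remove the lid and seal for reading, resuspend the cells without making bubbles, and wipe the underside. If it must stay covered, swap in a dry, warm, sterile lid.
- Spread triplicates and blanks across different rows, keeping fluconazole alone near the combination so that position can't mimic a drug effect.

If you still have today's plate, reread it without the fogged lid. A drop in H12 towards 0.04 confirms condensation. If it stays high, check that well under the microscope or streak it out, and use fresh medium if it's contaminated.

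Exclude all of today's outer wells and note why. Subtracting H12 won't rescue them, because fogging is uneven and evaporation changed the concentrations. Row D is usable provided its comparison wells were also interior.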